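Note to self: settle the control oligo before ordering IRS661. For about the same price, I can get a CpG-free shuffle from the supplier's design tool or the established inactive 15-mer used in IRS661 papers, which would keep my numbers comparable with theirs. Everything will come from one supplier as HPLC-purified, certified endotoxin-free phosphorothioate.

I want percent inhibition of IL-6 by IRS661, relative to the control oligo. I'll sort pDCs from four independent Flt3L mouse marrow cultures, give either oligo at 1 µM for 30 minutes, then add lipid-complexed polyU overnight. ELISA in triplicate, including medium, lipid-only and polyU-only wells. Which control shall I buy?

For the first 30 minutes, a sorted pDC sits in 1 µM phosphorothioate DNA, a sticky polyanion that binds surface proteins and enters endosomes largely regardless of sequence. Endotoxin and synthesis impurities are unlikely to distinguish the wells, since every oligo has the same supplier, purification and certification. Differences among marrow cultures are handled by calculating inhibition within each of the four.

Then the polyU arrives, held to its cationic lipid by charge. No wash is described, so the complexes drift through free oligo before reaching a cell. IRS661 is a 20-mer, making 1 µM roughly 6.5 µg/mL, on the same scale as usual polyU doses. That much polyanion could coat the particles, displace some RNA or alter uptake overnight. Once inside the endosome, the backbone may also dampen TLR7 signaling on its own. Either route could lower IL-6 without any contribution from the IRS661 sequence.

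The control has to reproduce these effects, and they generally grow with length. At equal molarity, the 15-mer supplies 14 charged linkages for every 19 on IRS661, about a quarter fewer. If it interferes less, the control wells read higher, and the difference is credited to specific inhibition. Medium and lipid-only wells cannot expose this because they contain no polyU. The polyU-only wells show what the 15-mer does, but not what an irrelevant 20-mer would have done. Raising the shorter oligo's concentration would match total charge without matching binding strength per molecule.

The established control does offer a record of inactivity, and the length bias might prove small. However, percentages already shift with cell preparation, agonist and lipid dose, so the comparability gained is limited. A shuffle matches length, charge and base composition for the same price. Its main risk is accidentally retaining or creating an inhibitory motif, which excluding CpG does not prevent.

Buy the full-length CpG-free shuffle. Read its sequence before ordering, and generate another if it keeps the 5′ TGC or contains a run of three or more guanines.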